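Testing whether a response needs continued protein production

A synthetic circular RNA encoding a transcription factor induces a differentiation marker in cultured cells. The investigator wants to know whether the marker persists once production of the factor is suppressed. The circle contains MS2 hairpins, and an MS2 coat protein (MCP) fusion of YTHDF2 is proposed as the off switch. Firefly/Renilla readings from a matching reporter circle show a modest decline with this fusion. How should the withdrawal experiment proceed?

Persistence of the marker means little if much of the factor is still being made, so the switch must be settled first. YTHDF2 promotes circle decay, but on plasmid-derived circles it leaves more than half the output. Tethered CNOT7 or DCP1A can leave a tenth or less from synthetic circles, despite the missing cap and tail. Select on measured repression, because catalytic roles mislead. Inactive CNOT7 remains a repressor, while the decapping enzyme DCP2 is a poor choice.

Supply MCP fusions of CNOT7 and DCP1A as capped, tailed mRNAs alongside the RNase R-treated reporter circles. At 48 hours, calculate remaining output as firefly/Renilla with effector divided by firefly/Renilla with Flag-MCP. Seek about 0.1 or less, with steady raw Renilla and dependence on the hairpins.

These expectations rest on limited luciferase evidence, and delayed delivery needs its own test. Apply the better fusion to the transcription factor circle, follow the factor by immunoblot, and score persistence only after it has fallen. Since shutoff may be incomplete, residual factor remains a possible explanation for a lasting marker.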